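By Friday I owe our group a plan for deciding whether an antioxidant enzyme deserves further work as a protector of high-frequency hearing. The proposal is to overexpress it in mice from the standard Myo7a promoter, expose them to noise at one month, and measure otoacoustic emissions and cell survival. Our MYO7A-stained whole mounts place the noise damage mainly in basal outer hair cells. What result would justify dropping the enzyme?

I must replace the promoter before any negative result can justify dropping the enzyme. The standard fragment follows canonical Myo7a and is essentially silent in basal outer hair cells, the very cells we hope to protect. They stain because the antibody also recognizes other MYO7A, probably made from a second start site. The canonical gradient persists at one month, so we could discard a useful enzyme without ever having expressed it where it was needed.

I will propose CAG followed by a floxed stop, the enzyme's coding sequence and polyA, activated by Atoh1-Cre. That choice still needs checking. In unexposed month-old mice, I will stain for the transgenic enzyme and MYO6, hold the microscope settings fixed, and tabulate positive fractions and enzyme to MYO6 ratios for inner and outer hair cells in each turn.

Once basal outer hair cells clearly express it, we can expose the mice alongside Cre-only littermates. If that comparison rules out a worthwhile gain in basal survival and high-frequency emissions, I will recommend stopping.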